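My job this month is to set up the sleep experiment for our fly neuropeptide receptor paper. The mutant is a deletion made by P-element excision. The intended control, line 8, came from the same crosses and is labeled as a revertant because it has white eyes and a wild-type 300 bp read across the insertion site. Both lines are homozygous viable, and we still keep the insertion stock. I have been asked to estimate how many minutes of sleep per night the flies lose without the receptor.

The number they want is control sleep minus mutant sleep, so it depends on line 8 having a working receptor gene. All I actually know is that 300 bases are intact. An excision line with no trace of the element can carry an indel of a few bases 1–2 kb from the site. If line 8 has one that weakens the gene, I'll be comparing two mutants and could underestimate the effect or miss it completely. There is too little evidence to say how often this happens, so I'll check this chromosome before loading the monitors.

First I'll make DNA from homozygotes of line 8, the deletion, a couple of spare revertants, the insertion stock and our background strain. Next I'll lay out overlapping amplicons over the promoter and the full transcription unit, making sure that I have at least 2 kb on both sides of the insertion.

Then I'll sequence all of them. A correct band size would tell me nothing about two missing bases. The comparison that counts is with the insertion stock, since our flies will differ from the genome assembly at many harmless positions. If a change is unique to line 8, I'll repeat the PCR to confirm it, no matter how small it is or whether it codes for anything.

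A confirmed change means I switch to a revertant that matches the parent throughout. To learn whether the suspect line is really impaired, I can assay it over a spanning deficiency, independent receptor alleles and mutations in nearby genes, then try transgenic rescue. I'd also measure transcripts from the receptor and its neighbors, though normal amounts wouldn't clear it. Should a defect map here without any sequence change, I'd extend the window, because 2 kb is only a starting distance.

Once I have a control verified across the locus, I can record sleep and calculate the difference.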